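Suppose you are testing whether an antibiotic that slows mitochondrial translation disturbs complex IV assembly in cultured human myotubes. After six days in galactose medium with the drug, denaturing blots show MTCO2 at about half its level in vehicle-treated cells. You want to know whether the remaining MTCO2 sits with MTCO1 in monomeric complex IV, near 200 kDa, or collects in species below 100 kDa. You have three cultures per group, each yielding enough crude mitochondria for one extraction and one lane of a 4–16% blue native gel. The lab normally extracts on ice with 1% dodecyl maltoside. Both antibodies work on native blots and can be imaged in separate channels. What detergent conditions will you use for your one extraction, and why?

You need to distinguish MTCO2 in a roughly 200 kDa monomer from MTCO2 in species below 100 kDa. The detergent therefore has to release complex IV efficiently while leaving its core together, and it does not have to preserve supercomplexes.

Dodecyl maltoside at 1% on ice normally does just that. It frees complex IV from most of its larger associations and gathers the signal into the monomer band. Digitonin would spread an already halved MTCO2 signal over several positions and introduce an untested extraction on samples you cannot repeat.

The main worry is that the detergent could strip MTCO2 from the enzyme and create the small species itself. However, MTCO1 and MTCO2 share an extensive interface that ordinarily survives these conditions. Loosely attached subunits such as NDUFA4 can come off, although results on such stripping differ between labs, but that would not move MTCO2 below 100 kDa. Slower translation reduces subunit supply and gives no particular reason to expect a fragile core in finished enzyme, and your vehicle lanes will show the background from handling.

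A weakly bound assembly factor might also fall off an MTCO2 intermediate, but you are not trying to identify its partners. Nor does halving MTCO2 mean that the detergent excess doubles, since complex IV is only a small part of a crude mitochondrial pellet. Differences in total pellet size matter more, and those are easy to handle. Dividing the cultures between detergents would sacrifice your replication for little gain.

Use the lab's usual 1% dodecyl maltoside on ice for all six cultures, and image MTCO1 and MTCO2 in separate channels on the same blot. My one precaution is to adjust each extraction volume to its protein content, keeping the lab's normal detergent-to-protein ratio throughout. Read overlapping signals near 200 kDa as monomer, and a drug-dependent increase below 100 kDa as MTCO2 that is not stably incorporated. I am confident that these conditions suit your question.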